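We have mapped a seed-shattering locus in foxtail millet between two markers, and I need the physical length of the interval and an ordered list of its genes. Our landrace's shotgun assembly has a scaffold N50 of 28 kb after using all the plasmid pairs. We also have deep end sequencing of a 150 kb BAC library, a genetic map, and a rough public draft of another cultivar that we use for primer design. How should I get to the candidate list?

Most people would link the scaffolds with BAC ends and read off the interval. But your inserts span about five scaffolds, so pairs skip neighbors. Adjacent scaffolds end up in separate, interleaved chains, each recording the others as gaps. Even with deep coverage, your interval could omit the causal gene.

Make shorter links first, using that public draft.

1. Confirm that it was assembled independently and is collinear with your map.
2. Align it to your scaffolds, setting the identity cutoff from single-copy divergence. Chain hits into unique anchors, allowing small gaps for polymorphic repeats.
3. Join scaffolds that lie consecutively on one draft scaffold, requiring two pieces of support. A rough draft works because its breaks mostly differ from yours. Take order, orientation and approximate spacing, but no bases.
4. Now add the BAC pairs, then anchor to the map.

Before listing genes, compare total span with expected genome size, since a large excess suggests interleaving remains. Report the interval length as approximate, because borrowed gaps describe the other cultivar.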